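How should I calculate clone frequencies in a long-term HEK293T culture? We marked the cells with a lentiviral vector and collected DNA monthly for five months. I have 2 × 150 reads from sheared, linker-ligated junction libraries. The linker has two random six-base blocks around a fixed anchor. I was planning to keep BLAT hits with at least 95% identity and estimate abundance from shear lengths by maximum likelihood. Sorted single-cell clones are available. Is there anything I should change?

I would change the filter first, and then the counting.

Reads from one integration share their flanking sequence. If it disagrees locally with the reference, a 95% cutoff can reject almost all of them, silently removing even your biggest clone. Separately, big clones exhaust the available shear lengths, so a clone holding three quarters of the culture might appear to hold about half, despite correction.

1. Before trimming, record the two random blocks as a unique molecular identifier (UMI). Discard reads with anchor mismatches.
2. Map the pairs using BWA-MEM, with no whole-read identity cutoff.
3. Require an exact match for the first three genomic bases beyond the vector and, conservatively, 60 aligned bases. Keep repeat-overlapping reads only above a mapping quality threshold chosen from your controls.
4. Report ambiguous hits outside the clone fractions, since clustering them can create abundant false sites.
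5. Merge positions within about seven bases, and confirm that the site count has plateaued at that window.
6. Calculate abundance as a site's distinct UMIs divided by the sum over all sites. Calculate read and fragment fractions as well. A leading site whose fragment fraction is well below the other two is probably saturated.
7. Measure the copy number k of your sorted clones independently, then sequence them. Each should give k major sites near 1/k. Dilute a single-copy clone into polyclonal DNA from 0 to 100%, including 50% and 75%.
8. Choose settings by mean squared error, check every clone individually for dropout, and use the same settings for all five months.

If you are tied to BLAT, compare 95%, 80% and no cutoff, relaxing its internal identity threshold too, and inspect sites that jump. No one setting is always best, and removing the cutoff adds noise and run time.

The evidence comes from one cell line, which is why your controls matter. Most clones tolerate strict identity, and fragment estimates do well at about 1–10% abundance.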